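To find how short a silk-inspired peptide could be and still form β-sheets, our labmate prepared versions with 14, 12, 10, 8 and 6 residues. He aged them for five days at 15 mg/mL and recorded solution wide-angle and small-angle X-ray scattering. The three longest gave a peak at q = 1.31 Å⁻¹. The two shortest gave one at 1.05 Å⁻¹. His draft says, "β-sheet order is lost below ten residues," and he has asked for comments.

The draft's cutoff is not established, because β-sheet fibrils can lack the usual strand reflection. Using d = 2π/q, the peaks correspond to 4.8 and 6.0 Å. That shows a change in packing. Reflections arise from the whole lattice, and oblique packing could keep strands 4.8 Å apart without producing that peak. The 6.0 Å peak may come from stacked sheets, despite falling below the customary 8–12 Å.

The most important addition is amide I infrared spectroscopy. He should remove trifluoroacetate, which absorbs in this region, and measure all five peptides in D₂O. Concentration, acidity, counterion and age must match the scattering samples, since assemblies can reorganize over days. If the counterion changes, he should repeat the scattering. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹.

Next he should look for fibrils by cryo-electron microscopy and in his small-angle data. A peptide that has failed to assemble should have no β-sheet band, no fibrils and very little scattering.

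He can then fit an elliptical cylinder model to the small-angle curves and compare cross-sectional areas, πab, where a and b are the semiaxes. Larger areas, bundling, phase separation or a sharp peak at a spacing of around 2 nm would support altered packing.

If spectroscopy and imaging confirm β-sheet fibrils in the short peptides, he should report differently packed β-sheets down to six residues, the shortest length tested. Stacking should remain a tentative assignment, since it rests on analogy with a few peptide families and needs diffraction from aligned samples to test. If the infrared band is absent, he should consider other conformations, because a 6 Å peak does not prove β-structure.

For now, the sentence should read, "The two shortest peptides show different packing, possibly reflecting sheet stacking, and β-sheets are not excluded."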